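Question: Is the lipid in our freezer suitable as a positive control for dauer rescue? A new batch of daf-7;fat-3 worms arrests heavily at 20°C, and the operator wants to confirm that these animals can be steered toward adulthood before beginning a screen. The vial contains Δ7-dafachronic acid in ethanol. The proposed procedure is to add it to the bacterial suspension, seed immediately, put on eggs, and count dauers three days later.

Answer: Δ7-dafachronic acid is a steroid hormone that works as supplied when fed with bacteria. Choosing a methyl ester matters for fatty acids such as arachidonate, whose free form can give a false negative when added at seeding. Despite the word "acid" on this vial, that concern does not apply. Use it at 90 nM, calculated over the agar volume, alongside plates receiving equal ethanol. Score both after 72 hours at 20°C, and take a clear drop in dauers as confirmation that the batch can be rescued.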